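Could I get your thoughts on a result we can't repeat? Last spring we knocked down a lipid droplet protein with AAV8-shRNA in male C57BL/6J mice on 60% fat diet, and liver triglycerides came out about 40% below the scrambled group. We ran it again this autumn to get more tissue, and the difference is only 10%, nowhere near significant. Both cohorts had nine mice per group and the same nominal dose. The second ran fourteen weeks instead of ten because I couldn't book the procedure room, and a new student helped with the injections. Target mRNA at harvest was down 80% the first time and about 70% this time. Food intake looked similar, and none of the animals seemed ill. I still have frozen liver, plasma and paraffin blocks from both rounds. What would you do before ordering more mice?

My best guess is a real but smaller effect that the first cohort overestimated, perhaps narrowed further by longer feeding and weaker knockdown. With nine mice per group, 40% and 10% may be statistically compatible. I would work in this order:

1. Plot individual values and test the treatment by cohort interaction. If controls are similar across rounds but knockdown values rose, the treated mice may have caught up. If autumn controls were leaner, check body weights and diet lot.

2. Re-extract triglycerides from both cohorts in one blinded run, using the same lobe, and compare with H&E sections. If the discrepancy disappears, it was sampling or the assay.

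3. Blot for the target, because lipid droplet proteins can be stabilised by accumulating fat despite low mRNA. Going from 80% to 70% knockdown also leaves half as much again of the transcript.

4. Measure vector genomes per mouse. A few low animals suggest missed injections, while uniformly low values suggest titre or vector loss. Retitre any leftover stocks together.

5. Check plasma ALT in both rounds, including scrambled controls, for silent hairpin toxicity.

If delivery explains it, fix that and repeat at ten weeks. Otherwise, power for a 25% reduction, roughly 24 mice per group at a 30% coefficient of variation, and include a second hairpin, provided an effect that size is worth pursuing.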